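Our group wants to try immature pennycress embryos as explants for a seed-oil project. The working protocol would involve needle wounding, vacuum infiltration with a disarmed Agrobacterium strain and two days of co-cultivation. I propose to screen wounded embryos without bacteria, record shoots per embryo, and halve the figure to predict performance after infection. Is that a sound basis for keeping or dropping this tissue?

Test the complete protocol before dropping anything. Most Agrobacterium methods cost some regeneration, but pricked immature embryos of camelina Cam139 make more than twice as many unselected shoots when inoculated with LBA4404/pSB1. That is not established for pennycress, but if it carries over, your halved figure would be at least fourfold too low.

Set up replicate dishes of wounded, inoculated embryos and wounded-only controls. Regenerate both with Timentin and without selection, then count shoots per starting embryo at ten weeks. Measure transgenic yield separately under selection.

The reason for the camelina increase is unsettled. Wounded tissue might respond to the bacteria, or the accompanying media and handling might be responsible. To explore this, add wounded embryos given identical media, vacuum and co-cultivation without bacteria. A gain of live inoculation over this mock points to the bacteria, while a gain of the mock over wounding alone points to media or handling. Disregard differences within dish-to-dish scatter.

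Neither answer alters your decision. Keep or drop the tissue on its live-inoculated yield.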